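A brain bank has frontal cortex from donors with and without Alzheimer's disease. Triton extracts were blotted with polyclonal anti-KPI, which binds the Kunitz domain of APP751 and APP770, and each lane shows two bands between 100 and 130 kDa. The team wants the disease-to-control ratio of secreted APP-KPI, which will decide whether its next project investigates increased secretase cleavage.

Start from what the antibody binds. Cleavage leaves KPI intact and removes only about 5–10 kDa, so the upper band is

U = sAPPα-KPI + sAPPβ-KPI + full-length APP-KPI.

A band near 100 kDa, L, can also bind anti-KPI while reacting with neither cleavage-specific antibody. It may be immature APP or APLP2. Summing gives T = U + L. If f is L's share of the control total, the disease-to-control ratios obey

R(T) = (1 − f)R(U) + fR(L).

A change in L can therefore mimic or mask a change in U. Evidence about L is limited, so measure f yourself.

To isolate U, co-probe with anti-sAPPα in a second colour, and check anti-sAPPβ in parallel lanes. Box only the KPI band overlapping the upper sAPPα band, then normalise to loading.

U still contains the full-length term, because Triton solubilises membrane proteins. R(U) thus describes pooled APP-KPI and could rise without any extra secretion. Base the project decision on ratios calculated from the upper band detected by each cleavage-specific antibody.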